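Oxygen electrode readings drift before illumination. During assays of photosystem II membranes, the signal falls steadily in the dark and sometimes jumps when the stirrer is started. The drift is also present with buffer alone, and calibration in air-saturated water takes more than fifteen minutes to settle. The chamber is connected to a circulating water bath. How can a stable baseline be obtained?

The most likely cause is a tarnished electrode or a poorly fitted membrane, since the drift occurs without sample and calibration is slow. For a Clark-type electrode, work through these steps:

1. Service the electrode. Clean the silver anode, gently polish the platinum cathode, and fit a new membrane and spacer with fresh electrolyte, usually half-saturated KCl. Exclude wrinkles and bubbles, then polarize for 30 to 60 minutes.
2. Stabilize the temperature, because the signal changes by a few percent per degree. Check that water flows through the jacket, and aerate the buffer at the assay temperature, typically 25 °C, rather than adding it from ice.
3. Stir continuously at one speed. A rise when stirring starts is normal because the cathode depletes nearby oxygen, but erratic jumps suggest bubbles or a bar striking the membrane.

To distinguish the causes, watch the chamber temperature while recording buffer alone. Drift at constant temperature points to the electrode. After servicing, dithionite should bring the signal close to zero within about a minute. Rinse thoroughly afterwards, since residue consumes oxygen and mimics drift.

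If the problem persists, dry the connectors and try a spare electrode and cable to isolate the fault. A small, linear decline is normal, so record one to two minutes in darkness before each assay and subtract that slope from the illuminated rate.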